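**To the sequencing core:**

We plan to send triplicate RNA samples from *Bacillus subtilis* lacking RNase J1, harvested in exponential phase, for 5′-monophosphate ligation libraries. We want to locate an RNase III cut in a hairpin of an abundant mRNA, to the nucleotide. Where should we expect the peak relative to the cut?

**Reply:**

You'll be reading cleavage through a method that accepts just one kind of end, and such methods mislead when the target comes in a kind they reject. Antithrombin staining of heparan sulfate, for instance, can disappear while most 3-O-sulfate remains, because it recognises only certain motifs.

The equivalent trouble in your strain requires a 5′-hydroxyl. The glmS ribozyme and EndoA leave such ends, which escape ligation until an unidentified activity removes two nucleotides and exposes a monophosphate. Their peaks consequently sit 2 nt too far downstream.

RNase III, however, leaves a monophosphate as it cuts, so your fragment is ligatable from the outset. Expect the peak at +1, the first nucleotide after the cut. We'll make the standard libraries, and you can place the cut immediately before the peak, with no correction.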